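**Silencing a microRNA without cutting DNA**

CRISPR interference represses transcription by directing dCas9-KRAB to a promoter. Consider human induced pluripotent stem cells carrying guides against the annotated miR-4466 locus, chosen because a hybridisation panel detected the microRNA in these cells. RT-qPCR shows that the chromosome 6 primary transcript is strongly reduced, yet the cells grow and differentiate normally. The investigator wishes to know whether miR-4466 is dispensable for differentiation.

That conclusion requires loss of the mature RNA, which a primary transcript assay cannot demonstrate. A hybridisation probe detects its target whatever the origin, whereas the guides repress one locus. Older human assemblies left out most ribosomal DNA, and miR-4466 also matches the 5′ external transcribed spacer of those repeats.

The decisive step is to quantify mature miR-4466 in silenced and control cells, allowing time for existing molecules to decay. Subtract the signal of a synthetic RNA pool lacking the target, then divide the silenced value by the control value. A ratio near zero makes the phenotype interpretable. A high ratio may reflect incomplete repression or another source, which a sequence-confirmed deletion can distinguish.

To list possible sources, search a complete assembly with the mature sequence. Ribosomal precursor transcription overwhelms run-on assays within the spacer, so examine NET-seq prepared with α-amanitin and rRNA depletion for reproducible peaks about 50 nucleotides wide with predicted hairpins. Such peaks identify candidates without proving mature output. Findings differ among laboratories, and the source should be tested in each cell system.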